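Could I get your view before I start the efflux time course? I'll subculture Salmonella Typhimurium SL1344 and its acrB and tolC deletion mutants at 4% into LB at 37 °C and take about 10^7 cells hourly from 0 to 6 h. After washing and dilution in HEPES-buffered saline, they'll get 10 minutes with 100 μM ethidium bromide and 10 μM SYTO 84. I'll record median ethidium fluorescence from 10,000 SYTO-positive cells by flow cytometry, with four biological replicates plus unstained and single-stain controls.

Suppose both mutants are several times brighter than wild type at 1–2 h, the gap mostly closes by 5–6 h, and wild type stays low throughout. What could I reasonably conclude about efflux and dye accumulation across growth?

Ethidium signal reflects entry, export and the nucleic acid available to bind the dye. Fast-growing cells are larger and contain more DNA and RNA than cells approaching stationary phase, so some dimming could occur without any change in transport. However, your comparison is between mutant and wild type at the same time, and these strains grow similarly in LB, so that change should largely cancel in the ratio. It wouldn't fully cancel if wild type sat at a background floor from autofluorescence or SYTO spillover, which your unstained and single-stain controls will show. Late cells still contain ample nucleic acid to stain brightly if dye gets in, so I would expect binding capacity to affect the size of the decline without explaining all of it. Extending the result to other substrates would take a probe that doesn't bind DNA, such as Nile red.

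The other risk is reading the gap as a direct measure of pump activity. It really measures how much removing the pump matters, which also depends on how quickly dye enters. If efflux simply shut down late while entry stayed fast, wild type would brighten to meet the mutants. In your pattern the mutants fall to meet wild type. Compensation by another pump could explain that for the acrB mutant, but is much less plausible for the tolC mutant, which also loses the exit channel used by AcrD, AcrEF and related systems.

You could reasonably conclude that AcrAB-TolC is important for keeping ethidium accumulation low during active growth, and that low accumulation depends much less on it as cells approach stationary phase. The likeliest explanation is a less permeable envelope that admits little dye in ten minutes, although you haven't measured influx directly. The result would not show that the pumps are absent or inactive at 5–6 h.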